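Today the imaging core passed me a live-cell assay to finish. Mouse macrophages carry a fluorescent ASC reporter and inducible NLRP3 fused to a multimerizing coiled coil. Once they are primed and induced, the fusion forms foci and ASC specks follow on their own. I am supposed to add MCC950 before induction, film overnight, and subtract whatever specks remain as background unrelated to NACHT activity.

That subtraction assumes MCC950 stops every NACHT-dependent speck. Here the coiled coil clusters NLRP3 enough to activate it, which probably also loosens the closed shape that the drug needs. Even wild-type protein made in the drug's presence could resist, and I might subtract almost my whole real signal.

I'll use uninduced wells for background and test NACHT dependence separately. Next to MCC950, I'll film wells given 1.5–6 µM CY-09 or 0.5–2.5 µM oridonin 30 minutes before priming and induction, scoring speck-positive cells as a percentage of the same line's vehicle value. A dose only counts if it leaves specks driven by a trimerized pyrin domain alone. R258W cells and nigericin-treated wild-type cells will tell me whether my MCC950 works. I also want a Walker A fusion expressed at a similar level.

If the other drugs suppress specks and the mutant makes none, the MCC950-resistant specks are NACHT-dependent. I am extrapolating from sparse cytokine evidence on other scaffolds, so I'll run this plate before writing the analysis script.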